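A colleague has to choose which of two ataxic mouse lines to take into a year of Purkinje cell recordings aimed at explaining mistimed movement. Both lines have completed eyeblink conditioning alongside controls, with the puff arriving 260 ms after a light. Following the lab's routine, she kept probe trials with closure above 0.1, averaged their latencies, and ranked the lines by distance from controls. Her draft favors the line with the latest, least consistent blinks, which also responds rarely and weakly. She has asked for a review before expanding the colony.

Most people would start with the same ranking, but it may simply select the worst learner. Minor eyelid movements occur at arbitrary times, and some exceed 0.1. The fewer learned blinks a line produces, the more these movements govern its statistics, shifting onset and peak toward mid-window and widening their spread. She could spend a year seeking the neural basis of a timing defect that the line does not have.

I recommend rebuilding the ranking as follows.

1. Extract onset, peak time and peak amplitude from puff-free trials with stable baselines, searching beyond 260 ms.

2. Plot amplitude against each latency for every line. Look for tall responses peaking near the expected puff and low ones at all times. Use the first session as a reference for untrained movement, and score stimulus-free periods to gauge false detections. The size of the bias is not well established, so she needs her own estimate.

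3. Base the ranking on the model below, fitted separately to onset and peak with controls as the reference. This is the most important change.

   `latency ~ line + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

   Use raw trial amplitudes, with a spline if the plot bends. If a line barely overlaps controls in amplitude, mark its timing as unresolved.

4. Refit without amplitude, and again with a threshold that clears the low scatter, set while line identities are masked. The unadjusted fit matters because a mutation may truly affect size and timing together.

5. Compute each animal's latency standard deviation over its mean at both thresholds, since the model does not remove inflated variability.

6. Tabulate frequency, amplitude and both timing estimates with confidence intervals.

The better candidate is a line whose large blinks remain mistimed beside equally large control blinks. If her favorite loses its difference, that does not prove its timing normal, but it leaves little support for expanding that colony.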